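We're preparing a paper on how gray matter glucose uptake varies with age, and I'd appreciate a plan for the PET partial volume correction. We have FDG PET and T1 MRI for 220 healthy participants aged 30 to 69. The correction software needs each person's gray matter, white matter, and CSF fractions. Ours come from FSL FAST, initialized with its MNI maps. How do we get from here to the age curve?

Redo the tissue fractions before correcting any PET images. FAST can underestimate gray matter and overestimate white when MNI priors supply nothing more than its starting point. Your correction would turn those errors into errors of uptake. Making study priors from the existing fractions would carry part of the problem forward, so they need a fresh source.

First, segment all the bias-corrected, brain-extracted T1s in native space without priors. This is the essential change. Keep the partial volume outputs and review them for errors that recur, especially lesions counted as gray matter.

Second, divide the sample into four decades, holding back a few people from each for hand labeling. Within a decade, put gray matter intensities on a common scale and average the images after rigid alignment to MNI, which leaves their size intact. Cycle through nonlinear registration and averaging, coarse to fine, until the root mean square change per cycle flattens.

Third, apply everyone's last warp to their prior-free fractions and average the three tissues individually.

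Fourth, register the matching decade's priors to each T1 and segment again. Name them with `-A`, provide the transform with `-a`, and set `-P`. Without that last option they drop out after initialization, and you may lose the benefit of matching by age.

Fifth, test the held-back scans. For gray and white matter in turn, compute Dice as twice the automatic and manual masks' shared volume divided by their summed volumes, and record signed volume errors. Include your original pipeline and the prior-free pass. Any gain over the latter is most likely in gray matter. Look closely at older participants, for whom direct evidence is thin.

Finally, coregister the new fractions with the PET, run the correction, and fit uptake against age. Refit using the alternative segmentations to show how much the curve depends on them, bearing in mind that this measures sensitivity and cannot tell you which curve is accurate.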